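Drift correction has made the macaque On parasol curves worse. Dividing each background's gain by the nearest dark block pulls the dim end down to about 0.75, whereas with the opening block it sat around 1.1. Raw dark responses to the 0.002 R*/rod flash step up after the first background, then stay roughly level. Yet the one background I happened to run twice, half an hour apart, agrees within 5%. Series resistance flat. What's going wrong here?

Most likely the first background changed your dark reference, and the correction mistakes that for drift. In darkness, a threshold in the On pathway suppresses weak responses. Dim backgrounds relieve it, so 1.1 is expected, and it appears to stay weaker afterward, even with negligible bleaching.

Going from 1.1 to 0.75 implies roughly 50% larger dark responses, while the plateau and repeated background argue against continuing drift. Normalize to the opening block, state its flash strength, and report the step separately.

To confirm, compare dark flash families before and after a background in a fresh piece. The weakest responses should grow proportionally most. If responses already rise during an extra 20 minutes of initial darkness, the preparation is still settling, so use that plateau.

Next time, collect all dark responses first, preferably in unexposed tissue, since recovery time is uncertain. Track drift by repeating a fixed flash on one reference background near 0.05 R*/rod/s, where weak responses scale linearly. Report gain relative to that background too, especially if the dark reference stays ambiguous.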